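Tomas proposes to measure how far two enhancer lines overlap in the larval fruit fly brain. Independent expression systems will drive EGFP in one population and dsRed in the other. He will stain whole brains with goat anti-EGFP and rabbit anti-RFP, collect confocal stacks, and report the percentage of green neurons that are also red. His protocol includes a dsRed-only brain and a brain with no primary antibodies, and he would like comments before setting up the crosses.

A quick count could report shared neurons where the two lines have none. In cultured mouse cortical cells, one combination of goat anti-EGFP and rabbit anti-RFP labels EGFP-only cells in both colors, apparently through anti-RFP binding to EGFP. Fly brains stained with Tomas's antibodies might escape this, but his controls would not tell him. Cells with only dsRed stay red-only even with the faulty combination, and a brain without primaries does not test the complete stain.

He should add larvae carrying only the EGFP reporter and its driver. Their brains should receive both primaries and both secondaries alongside the dsRed-only brains, with all imaging done at the experimental settings.

If the EGFP-only neurons come up red, he should change the antibody combination, run both single-reporter controls through the new set to confirm that the false labeling has gone, and stain new experimental brains. If they stay free of red and the dsRed-only neurons are detected cleanly, he can count as planned. I recommend adding the EGFP-only cross now and staining those brains before any overlap is scored.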